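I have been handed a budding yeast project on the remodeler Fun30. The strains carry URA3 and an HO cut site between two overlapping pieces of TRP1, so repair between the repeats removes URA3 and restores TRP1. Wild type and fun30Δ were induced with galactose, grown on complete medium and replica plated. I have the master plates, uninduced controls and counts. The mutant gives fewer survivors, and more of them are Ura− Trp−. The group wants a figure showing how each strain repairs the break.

My first impulse is to label Ura− Trp+ as single-strand annealing (SSA) and Ura− Trp− as end joining. But the replica only tells me whether cells grew. A colony can contain a correctly rebuilt marker and still fail that test, perhaps through slow growth or silencing. I could be misfiling the whole double-negative class and drawing a pathway switch that never happened. Replicates would repeat the error, and extra incubation might not remove it.

The evidence for this is thin and comes from another reporter, so I need to check these strains myself.

1. I will enter double negatives as unassigned and pick at least 10–20 per strain from the complete-medium masters.

2. I will amplify and sequence their junctions beside parental and Trp+ controls. This step decides the figure. Intact TRP1 with the intervening DNA gone means SSA. End joining requires its own junction sequence, and failed PCRs stay unresolved.

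3. With f as the fraction of tested double negatives carrying the SSA product, I will calculate SSA among survivors as (Ura− Trp+ + f × Ura− Trp−) / all colonies, correcting for uninduced background. Each strain gets its own f and binomial interval. If rare pathways matter, I will sequence more.

4. I will follow cutting by qPCR across the HO site relative to an uncut locus, since slow cutting alone would delay the product.

5. I will follow the rebuilt junction by qPCR, normalize to each strain's 24-hour value, and read those curves beside the cutting curves. Normalizing does not cancel slower cutting.

6. I will restreak confirmed SSA clones without tryptophan and wait longer. Recovery would suggest a lag or reversible silencing.

The figure will show survival, timing and junction type separately. Fewer survivors with late product and normal junctions would support inefficient or delayed SSA. If the sequences agree with the replicas, the original counts stand.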